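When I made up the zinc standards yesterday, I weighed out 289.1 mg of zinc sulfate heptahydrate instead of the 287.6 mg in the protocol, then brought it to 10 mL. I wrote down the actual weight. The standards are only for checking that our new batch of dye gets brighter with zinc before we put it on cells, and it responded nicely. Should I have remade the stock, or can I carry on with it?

Carry on with it. You were only about 0.5% over, giving 100.5 mM instead of 100 mM, which is comparable to ordinary pipetting error and makes no difference to whether the dye brightens with zinc. Label the tube with the actual concentration and go ahead with your cells.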